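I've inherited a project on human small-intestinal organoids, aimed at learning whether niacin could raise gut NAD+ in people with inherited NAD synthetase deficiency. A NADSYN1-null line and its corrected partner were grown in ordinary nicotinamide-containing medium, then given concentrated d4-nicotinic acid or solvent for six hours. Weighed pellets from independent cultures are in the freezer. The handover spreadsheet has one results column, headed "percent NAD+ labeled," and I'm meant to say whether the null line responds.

That column only tells me where the ring went. These cells can turn nicotinic acid into its riboside, NAR. If they express BST1, it can swap the deuterated base for ordinary nicotinamide, producing unlabeled nicotinamide riboside (NR). NR needs no synthetase to become NAD+. I could record almost zero percent for a line that responded well, so I need amounts.

First I'll sketch the fate of the atoms. The Preiss–Handler pathway keeps the tracer's ring, whereas exchange passes along only the ribose of NAR.

Next I'll extract all four groups, since each line needs its own solvent baseline. I'll quantify NAD+ from M+0 through M+4 against standards, correct for natural abundance, and divide by pellet mass. Retained rings should appear mostly at M+3, because redox cycling strips one deuterium. The same extracts will give me NAR, NR and nicotinamide isotopologues.

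Then comes the calculation that matters most. Within each line, I'll take Δ = treated mean − solvent mean for unlabeled, labeled and total NAD+, each with a confidence interval. If Δtotal is convincingly positive, the line responds, however little label it contains.

Only then will I assign a route. A mostly labeled gain in the corrected line would show that the tracer works. In the null line, ΔM+0 close to Δtotal, together with more labeled NAR and more unlabeled NR, would favor exchange. Without those riboside changes I'll leave the route open, since slower NAD+ breakdown could look the same. I'll also check for labeled nicotinamide, which exchange could insert to imitate direct incorporation.

The evidence for this bypass is thin and comes from heavily dosed mice. BST1's Km for NAR is about 2.5 mM, so I should check its expression and NAR accumulation here. Naming it as the cause would require deleting it and losing the rise, and none of this would establish a benefit at dietary doses.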